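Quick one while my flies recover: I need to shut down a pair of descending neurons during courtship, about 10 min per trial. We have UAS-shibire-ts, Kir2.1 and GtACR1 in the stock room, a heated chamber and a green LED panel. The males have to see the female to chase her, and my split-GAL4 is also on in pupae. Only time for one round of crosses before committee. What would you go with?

I'd use shibire-ts. It lets you silence only in the adult and leaves the lighting alone. Kir2.1 would also act in pupae unless you added Gal80-ts, and the green panel could disturb the male's view of the female.

Cross shibire virgins to your split-GAL4 males, and set up both controls now: the driver crossed to your background strain, and shibire crossed to an empty split or that same background. Make sure the sons will have well-pigmented eyes, ideally from a wild-type white gene on their mother's X, since pale-eyed males track poorly.

Raise them at 21 to 22 °C, allowing about two weeks, then house males singly for four to seven days. Prewarm them for 10 to 15 minutes and test at 30 to 31 °C, measured at the chamber floor. Run all genotypes at 22 °C too, because heat itself changes courtship, and aim for 20 to 30 males per group.

Shibire blocks only chemical transmission, so GtACR1 is better if your neurons signal through gap junctions or your controls court badly when warm. Set up that cross on the same day as insurance. Feed the adults 0.4 mM all-trans-retinal for three days in the dark, use the dimmest green light that works, and check that illuminated controls still chase.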